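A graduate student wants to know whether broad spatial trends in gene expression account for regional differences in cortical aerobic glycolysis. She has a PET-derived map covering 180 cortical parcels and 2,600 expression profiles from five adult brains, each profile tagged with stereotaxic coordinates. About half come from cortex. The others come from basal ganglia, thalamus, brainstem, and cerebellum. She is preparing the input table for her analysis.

**1. Which samples should define the trends, and why?**

She should use all of them. Selecting cortex seems natural, but its expression is comparatively uniform. Differences between structures help identify brain-wide axes, whose cortical portions can explain glycolysis better. She must therefore correct donor effects across structures together, since separate normalization would erase those differences.

**2. How does she get from samples to an explanation of the map?**

She fits partial least squares, predicting standardized (|x|, y, z) from centered expression X. Cross-validation sets the component count, probably near three. After refitting on everything, she calculates T = XR, where R is the fitted rotation matrix. Only then does she select cortex, interpolate its scores onto the surface, average within her parcels, and regress glycolysis on the scores jointly.

**3. How can she tell whether the extra structures helped?**

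She repeats the fit with cortex alone and bootstraps the R² difference. This matters because evidence for the advantage is narrow, and sample count may contribute. Spin tests and a coordinates-only regression check whether smoothness or position suffices.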